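In regression-based partial volume correction of arterial spin labeling images, adding a cerebrospinal fluid (CSF) term changes gray matter (GM) estimates by about 10% in cortex and 30% on average in the choroid plexus. Estimates fall near ventricles and sulci, even at routine delays. The usual model fits only GM and white matter (WM), so it credits any signal in CSF spaces to tissue perfusion.

Labeled water does reach CSF, even around the cortex. It likely contributes to the plexus difference and possibly to the cortical one. Arteries crossing CSF spaces likely contribute too, even after their modeled signal is subtracted. An untested alternative is tissue signal displaced by blur or segmentation error, in which case the CSF term would remove real perfusion.

Include CSF by default. Bring all three volume fractions into the perfusion image space. At each delay, solve this model by least squares over a 5 × 5 in-plane kernel:

ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF

Here ΔM is each voxel's difference signal, p denotes its fractions, and m denotes the unknown compartment signals. Quantify perfusion from mGM as usual. This needs no extra scan. The term can add noise when labeling and delay are both 1.5 s or less, but keep it at every delay in a multi-delay fit.

Do not use mCSF to measure blood–CSF exchange, because it peaks much earlier than true CSF signal, probably through arterial contamination. Isolate CSF with echo times of about 1.3–1.8 s instead, allowing for a longer scan.

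If your conclusion depends on tissue bordering CSF, as when comparing plexus perfusion across ages, repeat the analysis without the term. If the conclusion changes, keep the term, check segmentation, match the tissue maps' blur to the images, and report both fits. The gap identifies neither the cause nor the more accurate fit. If the conclusion holds, report the three-compartment result, remembering that both fits could share segmentation or arterial errors.

Better accuracy is established in simplified simulations without arterial signal, with smaller gains for single-delay perfusion. The percentages above are differences between fits, and apply to smoothed images of healthy adults at 3 T.

Keep the two-tissue model where the whole kernel holds almost no CSF, as in deep WM, because the extra term is unstable there. Where tissue borders CSF, especially in the plexus, fit all three compartments.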